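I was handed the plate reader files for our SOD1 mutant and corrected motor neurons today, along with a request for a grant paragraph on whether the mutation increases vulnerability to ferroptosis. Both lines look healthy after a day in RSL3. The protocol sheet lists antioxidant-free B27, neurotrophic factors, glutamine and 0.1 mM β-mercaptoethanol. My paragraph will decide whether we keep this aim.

Most people would overlay the curves and report no genotype effect. But β-mercaptoethanol could be protecting both lines, hiding any difference. Neither our B27 nor RSL3's action downstream of cysteine rules that out. Other groups' experience varies, so I need to check here. I'll rerun each line's titration with and without the thiol, washing out the old medium and matching the drug diluent to each condition. If vehicle wells tolerate withdrawal and ferrostatin-1 prevents the killing, I'll compare genotypes using the EC50 values obtained without the thiol. The paragraph has to wait.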